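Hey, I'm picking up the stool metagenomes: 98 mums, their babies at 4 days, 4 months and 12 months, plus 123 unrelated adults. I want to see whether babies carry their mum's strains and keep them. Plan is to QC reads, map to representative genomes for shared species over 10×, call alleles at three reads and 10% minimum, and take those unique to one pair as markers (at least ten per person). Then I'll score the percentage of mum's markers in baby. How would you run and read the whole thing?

If a baby carries most of its mum's markers for a species, the obvious reading is that it has her strain, and if they persist at 4 and 12 months, it has kept it. I'd run your pipeline as planned, score each species and time point separately, and treat anything below the coverage cutoff as unscorable. Define markers from mum's alleles, excluding those found outside her family, without requiring them to be in her baby.

What could undo that is sharing by chance, through sequencing errors or alleles that only look private in a limited panel. After QC, errors run at roughly 0.1% per base, so getting the same wrong base in three reads and 10% of coverage, at one of mum's marker sites, is very rare. Recurrent mapping errors would appear in other families and be filtered out. Some markers will exist in the wider population, but for well-represented species, absence from so many other people means they are uncommon. An unrelated strain might match one or two, but rarely most of ten or more. You can show that baseline by scoring unrelated pairings, reapplying the uniqueness rule to each pairing so their sharing isn't forced to zero.

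So the obvious reading holds. High sharing at 4 days supports transmission from mum, continued high sharing means persistence, and a collapse in sharing while the species remains well covered means replacement.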